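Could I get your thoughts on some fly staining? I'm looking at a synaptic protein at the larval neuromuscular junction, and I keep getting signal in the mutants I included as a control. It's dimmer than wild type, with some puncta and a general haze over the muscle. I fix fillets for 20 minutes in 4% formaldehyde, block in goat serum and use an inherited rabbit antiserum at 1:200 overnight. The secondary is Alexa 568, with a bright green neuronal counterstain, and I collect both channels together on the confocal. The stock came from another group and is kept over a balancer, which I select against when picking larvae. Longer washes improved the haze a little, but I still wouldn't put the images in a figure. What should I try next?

My best bet is antiserum background for the haze, but the puncta could be bleed-through or real residual protein.

1. Reimage existing slides sequentially, with a narrower red detection window. Puncta that vanish were green bleed-through.
2. Ask which allele you have and whether it is protein null in this tissue. Hypomorphs and truncations can retain the epitope, as can splice-site alleles that look null elsewhere, so you may need a deletion removing it.
3. Titrate the antiserum at 1:500, 1:1,000 and 1:2,000, including a no-primary control. Preabsorb it overnight at 4 °C against fixed fillets from a confirmed null.
4. Check that your balancer marker is scorable in larvae, such as Tubby or GFP.

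Stain both genotypes in one tube and image them identically. If a confirmed null still stains, affinity-purify the serum or use an endogenously tagged line.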